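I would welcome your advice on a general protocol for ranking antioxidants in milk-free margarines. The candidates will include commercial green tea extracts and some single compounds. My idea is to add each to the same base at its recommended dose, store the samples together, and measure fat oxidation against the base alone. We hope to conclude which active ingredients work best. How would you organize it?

A ranking made that way would assign to the active ingredients any differences that come from pH. Around 0.2% of a commercial green tea extract lowers the water phase of milk-free margarine from just under pH 8 to just over 4, even though its catechins are very weak acids. Using the same base therefore doesn't ensure the same conditions. Lower pH keeps catechins more stable and generally makes iron and copper more soluble. How much of the extract's protection it accounts for is still an open question.

Begin with each extract's specification, and regard each product's pH as unknown until you have measured it. Divide its dose in grams per kilogram by the litres of water in a kilogram of margarine. Dissolve it at that concentration in your actual water phase, whose buffering controls the shift, and take the pH alongside an extract-free portion.

Then set a common pH, for which the most acidic extract's reading is a convenient choice. Adjust every candidate's water phase and one antioxidant-free control to that value, and rank the candidates against that control.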